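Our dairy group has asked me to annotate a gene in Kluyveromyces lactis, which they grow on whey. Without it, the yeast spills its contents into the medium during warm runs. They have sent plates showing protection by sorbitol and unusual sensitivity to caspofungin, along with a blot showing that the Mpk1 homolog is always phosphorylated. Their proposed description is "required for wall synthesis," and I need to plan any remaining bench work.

Above all, I need to shut off glycerol synthesis in this mutant and see whether the lysis, drug sensitivity and kinase signal subside. Baker's yeast can require deletion of both GPD1 and GPD2, so I'll check this genome and remove every counterpart. My reason is that a cell swollen with glycerol may reinforce its wall and still burst when warmed. Sorbitol would ease the load and caspofungin would prevent reinforcement, giving exactly the plates I received.

Next comes the wall itself. I'll put washed, exponentially growing cells in water at roughly 0.7 A600, supply 150 µg/ml Zymolyase 20T, and divide successive readings by the first. The parent goes alongside, as do tubes lacking enzyme, since water is itself a shock.

I also need intracellular glycerol from unstressed cultures, scaled to their density. A deletion of the FPS1 channel gene will be my intended positive control.

I'll accept their annotation if the mutant digests quickly, holds normal glycerol and gains nothing from the synthesis block. If it digests slowly, holds extra glycerol and is rescued, I'll propose glycerol homeostasis. Mixed answers leave the question open, particularly since real wall mutants can remodel themselves into Zymolyase resistance.

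Should glycerol be the cause, I must ask whether too much is made or too little escapes. I'll compare fps1Δ with the double mutant at a partly restrictive temperature. About 34.5°C is the starting point for baker's yeast, but I'll have to find my own. A sicker double suggests overproduction, and an unchanged one suggests impaired Fps1. Labeled glycerol efflux after hypo-osmotic shock will check this, provided I account for reduced loading. Multicopy FPS1 rescue and tolerance of 5–10 mM arsenite, which uses that channel to enter, would add support. Fps1 abundance won't settle it, as sluggish channels can pile up.

All this rests on one S. cerevisiae background, with pressure only inferred, so my controls must show that it transfers. Meanwhile, I'll enter "mutant shows constitutive wall stress."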